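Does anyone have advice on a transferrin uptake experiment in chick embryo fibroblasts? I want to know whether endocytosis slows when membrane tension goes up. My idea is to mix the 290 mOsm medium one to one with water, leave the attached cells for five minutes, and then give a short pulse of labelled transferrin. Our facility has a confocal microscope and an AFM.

Use the AFM first to see whether that dilution raises tension. Some adherent cell types can sit in half-strength medium with no detectable increase in tether force, and findings vary from one lab to another. A negative uptake result would then tell you little about tension.

Pull single membrane tethers with a cantilever coated in concanavalin A, and read the force step when each breaks. Measure the same fibroblasts before, immediately after and five minutes after treatment. Use separate dishes for one volume of water (145 mOsm), three volumes (about 73 mOsm) and an isotonic addition. At constant bending rigidity, apparent tension scales with force squared.

Keep the one-to-one mix if it raises force. If only the stronger shock works, test doses in between and choose the gentlest effective one. If both fail, check your tether assay and try stretch.

Run the transferrin pulse at the chosen dose, with equal transferrin concentrations in all dishes. Since dilution has other effects too, confirm any slowing by stretching the fibroblasts on fibronectin-coated PDMS.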